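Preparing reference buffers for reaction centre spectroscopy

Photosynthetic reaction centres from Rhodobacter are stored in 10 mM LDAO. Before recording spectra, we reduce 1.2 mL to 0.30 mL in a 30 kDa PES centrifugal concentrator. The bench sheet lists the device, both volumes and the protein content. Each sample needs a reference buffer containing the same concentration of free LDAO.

1. Record the membrane material, cutoff and starting LDAO concentration. Retention depends strongly on these, and comparing micelle mass with the cutoff will not predict it.

2. Choose a matching concentration factor, cf, where zero means free passage and one means complete retention. On 30 kDa PES, start with about 0.75 for 10 mM LDAO. Near 0.5 mM, expect almost no retention, so never borrow a factor from a dilute buffer.

3. Calculate final = initial × [1 + cf × (n − 1)], with n the fold concentration. Here, expect a little over 30 mM. Storage buffer would therefore be about threefold too weak as a reference.

4. Leave protein-bound LDAO out of this figure. It is retained regardless and counts only toward total detergent.

5. Spin buffer alone identically, because published factors have little replication. Assay the feed, retentate and filtrate, confirm that the amounts balance, and calculate cf = (final − initial) / [(n − 1) × initial].

6. Make the reference using your own factor. Measure protein-rich samples directly, since they may retain more detergent.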